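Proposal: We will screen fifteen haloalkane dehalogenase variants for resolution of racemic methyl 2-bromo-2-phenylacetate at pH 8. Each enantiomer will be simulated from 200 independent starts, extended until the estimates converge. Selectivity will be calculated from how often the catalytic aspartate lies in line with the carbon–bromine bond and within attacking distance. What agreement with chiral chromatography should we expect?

Review: Most referees would question the sampling, but your independent starts and convergence requirement answer that. My concern is that you measure readiness for an event and infer its completion. Whatever goes wrong in between is invisible. In plant meiosis, broken chromosomes can look whole at the first division, probably because they are held against their sisters, and then fall apart at the second.

Your attack-ready pose is similarly early, and the carbon under attack bears a phenyl ring and an ester. In epoxide hydrolase, pose counts for a diaryl substrate are no better than a coin toss at naming the favoured enantiomer. The likely reason is that crowding and ring alignment decide matters only as the bond forms. Those errors have no consistent sign. I cannot say that your enzyme behaves likewise, but I would not promise agreement, and you could discard your best variant.

Bulky or conjugating groups at the reacting atom call for comparing the transition states themselves, unless counting has been validated. Please budget for density functional calculations on clusters of about 300–350 atoms, including substrate, catalytic residues and pocket lining, with a transition state for each enantiomer. Try both methods first on the parent and measured variants of opposite preference. A usable method should reproduce the reversals. Until counting does so, reject nothing on its basis, and rank by the transition-state energy gaps once they pass that test.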